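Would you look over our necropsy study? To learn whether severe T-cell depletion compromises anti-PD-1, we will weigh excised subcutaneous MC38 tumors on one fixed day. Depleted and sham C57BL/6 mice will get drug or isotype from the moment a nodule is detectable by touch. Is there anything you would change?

Dosing at first touch catches my eye. Such small tumors can respond despite severe depletion, so the weights could conceal a deficit. Pilot several starting sizes in intact mice, including 100–200 mm³, where results differ between labs. Compare hosts at the largest responsive size, keeping antibody alone if it consistently distinguishes them and raising the challenge otherwise. If advanced tumors resist even in controls, give chemoradiotherapy first, which can bring out the difference. Confirm that shams then benefit from anti-PD-1, and apply your conclusion only to that combined regimen.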